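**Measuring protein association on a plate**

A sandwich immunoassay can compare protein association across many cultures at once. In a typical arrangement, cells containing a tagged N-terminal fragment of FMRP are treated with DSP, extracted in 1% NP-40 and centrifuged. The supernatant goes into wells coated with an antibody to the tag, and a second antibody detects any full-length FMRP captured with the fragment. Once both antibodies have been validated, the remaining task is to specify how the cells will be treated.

Begin near 10 µM DSP for 30 minutes at room temperature. Conventional doses of 0.5–1 mM can send most of this fragment into the pellet, probably by linking RNA-protein assemblies together, so it never reaches the wells. A few twofold dilutions cannot correct a hundredfold excess.

Test 0.5–100 µM alongside untreated cells, and blot pellet and supernatant under reducing conditions. Keep the highest dose that leaves both proteins' pellet-to-supernatant ratios near their untreated values. Evidence for this range is narrow, so check that your dose improves partner capture over omitting DSP.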